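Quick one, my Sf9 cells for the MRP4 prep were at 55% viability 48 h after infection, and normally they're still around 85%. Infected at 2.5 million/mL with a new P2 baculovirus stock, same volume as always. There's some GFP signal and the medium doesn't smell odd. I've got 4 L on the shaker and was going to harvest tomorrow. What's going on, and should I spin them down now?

Yes, spin them down now. At 55% viability, another day will probably cost you more through lysis and proteolysis than you gain in expression.

Most likely the new P2 has a higher titre, so the same volume gave a faster infection. Check a drop under the microscope while the centrifuge cools. Uniformly swollen cells with enlarged nuclei fit that explanation. Bacteria or yeast mean contamination, possibly from the stock, even without a smell, so discard affected flasks. If cells are dying without swelling, compare your uninfected culture and check shaker temperature and aeration.

Pellet at about 1,000 g for 15 minutes at 4 °C, wash gently in cold PBS with protease inhibitors, and flash freeze. Keep a small pellet separately and compare it with a good batch by in-gel fluorescence, without boiling, or by fluorescence SEC. Assuming GFP is fused to MRP4, a full-length band and a clean peak justify purifying, though yield may be lower. Mostly free GFP or aggregate means regrowing.

Before the next large run, test the P2 in 50 mL cultures at your usual ratio and at a third, a tenth and a thirtieth of it. Sample at 48 and 72 hours, and choose the best full-length expression with viability around 80%. If every dose performs poorly, make fresh P2 from P1.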